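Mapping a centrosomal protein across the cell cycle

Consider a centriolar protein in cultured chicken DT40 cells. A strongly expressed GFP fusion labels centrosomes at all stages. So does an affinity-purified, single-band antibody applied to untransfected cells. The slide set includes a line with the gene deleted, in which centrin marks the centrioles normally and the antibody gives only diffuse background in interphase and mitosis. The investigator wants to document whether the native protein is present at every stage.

Staining at every stage arises either because a protein is always there or because the reagents make it seem so. Overexpression can hold a transient protein at the centrosome, and an antibody can recognize a permanent component of similar size. When both possibilities are open, agreement proves little, and timing calls for movies of an endogenously tagged protein.

In this example, the deletion line closes the second possibility. Its centrioles remain, but the staining disappears in both interphase and mitosis. The signal in untransfected cells therefore reports the intended protein at its natural abundance, and conventional fixed-cell analysis is appropriate.

1. Fix growing parental and deletion cells together. Stain both for the protein, centrin and DNA, using the same antibody dilutions.
2. Collect stacks spanning the centrosomes with identical settings, avoiding saturation. Select cells without viewing the test channel, so that faint ones are not passed over.
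3. Assign stages from DNA content, chromosome appearance, and centriole number and separation. Search for additional mitotic cells, because brief stages are rare in a growing culture.
4. Place a region of fixed size over each centrosome using centrin. Calculate corrected signal as integrated intensity minus the product of region area and mean local background.
5. Measure the deletion cells in the same way, and use their values to set the detection threshold.
6. Repeat with independent cultures. For each stage, report the positive fraction, mean signal, standard deviation and number of cells.

If parental centrosomes are consistently above the threshold at every stage, conclude that the protein is centrosomal throughout the cycle. Many structural proteins behave this way. The validated antibody carries the conclusion, and no new cell line is required. The statement concerns presence only, since individual molecules may still exchange with the cytoplasm.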